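Inactive tetanus toxin is meant to show how flies behave when their neurons are not silenced. It can itself weaken behaviour, possibly through indirect toxicity, so using it as the sole baseline understates the active toxin's total effect.

Malaria parasites kept on a drug to maintain a transport protein can already have defective transport, perhaps from incomplete expression. Withdrawing the drug then seems to change little. Each control has moved in the treatment's direction.

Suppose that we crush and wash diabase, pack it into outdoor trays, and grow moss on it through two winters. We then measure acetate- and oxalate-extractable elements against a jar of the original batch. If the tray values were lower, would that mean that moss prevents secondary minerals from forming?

It would not. Our jar, like those controls, may already read high on the effect sought, probably because newly broken grains dissolve easily. Rain would remove that contribution, and we would blame the moss. Adding an untouched reference cannot help, since the jar is one.

Washed, crushed basalt can yield more than it does after 20 months of weathering, so subtraction can go negative without measuring secondary phases. Suspect this in diabase too.

1. Keep replicated moss-free trays under the same rain for equally long.
2. Check whether their yields also fall below the jar's.
3. Report initial and final extractable pools separately.
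4. Express the moss effect relative to the bare trays.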